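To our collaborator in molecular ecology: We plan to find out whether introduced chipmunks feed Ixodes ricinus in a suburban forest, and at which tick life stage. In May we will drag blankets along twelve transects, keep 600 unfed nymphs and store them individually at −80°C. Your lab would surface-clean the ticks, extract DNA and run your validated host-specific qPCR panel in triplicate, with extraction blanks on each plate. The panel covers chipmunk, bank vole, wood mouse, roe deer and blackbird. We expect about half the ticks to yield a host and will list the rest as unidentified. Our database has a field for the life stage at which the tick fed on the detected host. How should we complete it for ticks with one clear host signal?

The answer follows from the stage you are collecting. Ixodes ricinus normally takes one blood meal as a larva, one as a nymph and, in females, one as an adult. An unfed nymph picked up on a blanket has fed as a larva, moulted, and is now looking for its second host. Any remnant of a meal should therefore come from the larval feed.

There are a few ways that inference could fail. A nymph might attach briefly, be groomed off and resume questing with some fresh host DNA inside it. That is possible, but I would expect it to be uncommon among flat, unfed nymphs, and it does not justify marking every record as uncertain. DNA from the mother's meal is less plausible still, since it would have to persist through the egg, the larva and a moult.

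Contamination from fur, the blanket or the laboratory could give a signal that represents no meal at all. Individual storage, surface cleaning, triplicate reactions and extraction blanks address that reasonably well. The months since the larval meal will have degraded the DNA, which helps explain why half the ticks may remain unidentified, but it does not change the stage for those that give a clear result. Likewise, hosts missing from the panel should produce unidentified ticks rather than a wrong stage.

The real limit is on what you can say afterwards. Chipmunk DNA in these ticks would show that chipmunks feed larvae that survive to become questing nymphs. It would not tell you whether chipmunks also feed nymphs, because evidence of those meals would be carried by adults, which you are not sampling.

For ticks with one clear host signal, enter “larva” as the stage that fed on that host, and keep “nymph” as the stage collected. Note in the field definition that the feeding stage is inferred from the life cycle, and state in your results that nymphal feeding was not assessed. I am very confident that this is the right entry for your design.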